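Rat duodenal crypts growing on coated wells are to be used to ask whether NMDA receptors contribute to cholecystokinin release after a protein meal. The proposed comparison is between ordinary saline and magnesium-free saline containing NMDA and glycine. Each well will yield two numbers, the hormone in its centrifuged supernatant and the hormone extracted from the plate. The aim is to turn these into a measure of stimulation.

A quick calculation could credit NMDA with secretion that never occurred. Let S be the hormone released and L the amount remaining in cells. If a fraction f of those cells stays attached until lysis, then:

Apparent secretion = 100 × S / (S + fL).

With illustrative values of S = 4 and L = 96, full retention gives 4%, whereas f = 0.5 gives about 7.7%. A valid comparison thus needs f near one. Yet Mg²⁺ withdrawal can rapidly dislodge established crypts, calcium notwithstanding. That observation is unquantified, so estimate retention by counting fixed fields before and afterwards in every experiment.

It follows that washes should contain 1.2 mM Mg²⁺, as should both treatment groups by default. To go lower, run the complete procedure at 1.2, 0.6, 0.3 and 0.1 mM, accepting the lowest that preserves attachment, LDH leakage, basal release and forskolin/IBMX responses at control levels.

The cost is residual block. In neurons, the unblocked fraction approximates 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At 0.3 mM and −60 mV, that is about 22%, so no response cannot prove that receptors are absent.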